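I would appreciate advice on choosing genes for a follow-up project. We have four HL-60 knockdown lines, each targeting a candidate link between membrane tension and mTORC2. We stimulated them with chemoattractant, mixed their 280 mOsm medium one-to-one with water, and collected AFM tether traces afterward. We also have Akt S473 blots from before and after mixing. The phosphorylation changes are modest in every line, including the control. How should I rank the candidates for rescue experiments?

Your ranking depends on having delivered a tension increase, and these data cannot establish that. Stimulated HL-60 cells can buffer 140 mOsm, leaving even a real sensor with little to detect. Reports from different labs conflict, so test this in your control line first.

Try one, two and three volumes of water at constant chemoattractant. Pull tethers from the same cells beforehand and about five minutes later, excluding multistep traces and lifetimes beyond 15 seconds. Adopt the least severe condition that repeatedly raises force. Expect that you may need 70 mOsm, with loss of polarity.

Then verify the rise in every knockdown, converting force F to tension with F²/(8π²B), where B is about 2.7 × 10⁻¹⁹ J. Keep the baselines in your comparison, since lines that start apart can converge after a strong shock.

Repeat the blots at that dose. Give priority to lines whose tension rises but whose Akt response is weaker than the control's. Before starting rescues, confirm each defect using 40% radial stretch, with cells plated on pre-stretched substrate for comparison.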